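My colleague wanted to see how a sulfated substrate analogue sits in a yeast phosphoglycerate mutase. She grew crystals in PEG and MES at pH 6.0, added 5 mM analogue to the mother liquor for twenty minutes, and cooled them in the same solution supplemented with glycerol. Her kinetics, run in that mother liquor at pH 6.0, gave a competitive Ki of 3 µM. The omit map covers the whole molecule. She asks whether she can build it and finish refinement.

Yes, she can. Soaks with charged mimics run into trouble when the crystals sit at a pH where the compound binds weakly, which can happen even though the true substrate binds there. In that case one measures inhibition across pH and moves both soak and cryoprotectant to the most favorable value the crystals tolerate.

Her Ki, however, was measured at the growth pH in the mother liquor itself. Estimated occupancy is [L]/([L] + Ki), where [L] is the ligand concentration, and 5,000/(5,000 + 3) is effectively one. Lattice contacts can make that figure optimistic, but she has a wide margin, and the ligand remained present during cryoprotection. A pH series would add nothing she needs, and a transfer could damage good crystals.

She should proceed in the ordinary way, building the analogue into the omit density and using its asymmetric features to set the orientation. After refinement she should inspect the difference map, check the contacts and compare ligand B factors with those of neighboring atoms. Her routine soak was the right choice.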